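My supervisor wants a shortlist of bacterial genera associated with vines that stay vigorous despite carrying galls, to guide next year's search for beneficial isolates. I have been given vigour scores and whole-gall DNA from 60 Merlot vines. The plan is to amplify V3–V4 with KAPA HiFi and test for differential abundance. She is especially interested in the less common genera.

Whole-gall DNA means chloroplast will crowd out the scarce genera she wants. One chloroplast mismatch at the reverse primer's 3′ tip can remove nearly all those reads, with no blocker needed. However, KAPA HiFi will probably edit that base away. My first order must therefore include a phosphorothioate bond joining the last two nucleotides, unless I use non-proofreading Taq. The evidence isn't unanimous, so I'll sequence several extracts with both old and new primers. Confirmed suppression would let me provisionally assume 30–90% bacterial reads, the rest chiefly mitochondrial, before planning the comparison.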